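Someone testing earthworm reproduction would assume that soils wetted to the same percentage of capacity are equally moist. But the customary percentage suits artificial soil. Finer pores in natural soils withhold more water from the worms, so those soils need to be wetter.

My other reading concerned editing genes in Plasmodium knowlesi. Judging from other organisms, researchers would screen hundreds of clones for an edit far from the DNA cut, when a dozen can suffice with long templates. A missing repair pathway probably explains it. Both groups are planning with another system's numbers.

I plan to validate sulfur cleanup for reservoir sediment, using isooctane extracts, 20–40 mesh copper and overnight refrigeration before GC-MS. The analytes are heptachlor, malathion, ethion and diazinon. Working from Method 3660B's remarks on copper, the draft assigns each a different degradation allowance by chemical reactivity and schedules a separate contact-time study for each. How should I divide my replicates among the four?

Those allowances are somebody else's numbers as well. Fine powder supplied the warning, as artificial soil supplied the percentage, and I would be imposing it on granules, which probably react less because their surface is smaller. Like the clone screener, I'd overbuild the experiment, chasing large losses and differences that are unlikely to appear.

With coarse, activated, well-rinsed granules, all four come back from solvent at roughly 80–90%, and the treatment is overall no rougher than tetrabutylammonium sulfite. I'll drop the ranking and start with one mixed spike in triplicate. The copper gets concentrated hydrochloric acid, then water, methanol and dichloromethane, three times each. That evidence doesn't cover sediment, so I'll add triplicate spiked extracts and a treated blank, subtract native residues, and confirm that the sulfur peak has gone.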